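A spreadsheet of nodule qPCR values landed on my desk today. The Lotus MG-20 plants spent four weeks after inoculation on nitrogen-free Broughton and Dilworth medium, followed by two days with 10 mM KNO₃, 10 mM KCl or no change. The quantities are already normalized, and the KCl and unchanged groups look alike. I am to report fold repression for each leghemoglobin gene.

Ordinarily I would divide control by treated expression, a ratio that comes out too small if the controls were themselves fed nitrate. That can happen with feeds containing just 0.5 mM, which allow nodules to form yet lower leghemoglobin transcripts. These plants had nitrogen-free medium throughout their growth, so there is no background repression to account for. The KCl group gives me no reason to blame salt, either. I will divide the unchanged group's mean by the nitrate group's mean for each gene and report those ratios with confidence intervals, without any adjustment.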